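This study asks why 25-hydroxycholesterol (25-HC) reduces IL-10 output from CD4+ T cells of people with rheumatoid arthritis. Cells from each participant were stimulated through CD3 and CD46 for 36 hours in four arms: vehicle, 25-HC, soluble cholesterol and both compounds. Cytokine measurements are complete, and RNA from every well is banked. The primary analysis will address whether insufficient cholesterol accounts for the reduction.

Conventionally, restored IL-10 would be taken to demonstrate cholesterol shortage, but cholesterol can also relieve the repression of SREBP-2 targets by 25-HC. We will therefore first quantify LDLR, HMGCS1, FDFT1 and DHCR7 in every arm as 2^(−ΔCt), where ΔCt is target minus reference Ct, divided by the participant's vehicle value. Rescue with continued repression will be classed as probable bypass. Rescue with restored transcripts will be reported only as counteraction of 25-HC, leaving cholesterol supply, resumed synthesis and neutralisation unresolved, and pathway intermediates still under consideration.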